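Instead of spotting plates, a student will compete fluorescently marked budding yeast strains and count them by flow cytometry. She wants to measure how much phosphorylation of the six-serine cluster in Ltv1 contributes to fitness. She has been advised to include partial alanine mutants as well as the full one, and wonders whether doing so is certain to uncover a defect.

**1. Is the advice sure to work?**
For yeast Ltv1, it works with the right subset. S336A/S339A/S342A strongly impairs growth, so expect it to lose to wild type. An arbitrary subset carries no such assurance, because combinations differ.

**2. Why is the full mutant insufficient?**
Replacing all six serines leaves growth normal and hides the defect. Counting cells differently does not undo that masking.

**3. What should she compete?**
She should run that triple, two other subsets, the full mutant and the deletion against wild type at 23 °C, and judge the cluster from all five competitions.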